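When several units are recorded as one, counts fall and the apparent size of each unit rises.

Silica nanoparticles can seem well dispersed in serum-free medium, then gather on cells into masses that a microscope cannot split into countable particles. Adding serum prevents the large masses, probably because proteins cover the silica.

Dental biofilm bacteria exposed to caffeine remain in clumps after sonication that separates untreated cells. A clump should grow into just one colony, exaggerating the apparent killing. Both examples show that dispersal under one condition guarantees little under another.

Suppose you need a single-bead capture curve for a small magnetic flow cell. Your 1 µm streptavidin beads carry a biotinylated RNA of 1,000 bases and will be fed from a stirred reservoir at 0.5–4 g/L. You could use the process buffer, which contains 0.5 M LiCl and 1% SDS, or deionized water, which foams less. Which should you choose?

The curve requires independent units, yet changing their surroundings may make them join and be measured together.

| Case | Unit | Group | Likely error |
|---|---|---|---|
| Imaging | Nanoparticle | Bright mass | Too few particles |
| Plating | Bacterium | Clump | Too few survivors |
| Flow cell | Bead | Agglomerate | Capture looks too easy |

The comparison cannot select the liquid, but a close relative offers guidance. RNA-loaded 1 µm oligo(dT) beads grow to about 3–6 µm within minutes in stirred water and stay near 1.1 µm in high-salt SDS buffer, the reverse of what charge screening predicts. RNA probably links them, so suspect the same of your streptavidin beads.

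Choose the process buffer, and test the suspicion at 4 g/L first. Sonicate a sample in each liquid, size immediately and every five minutes while stirring, and examine both microscopically. Accept a curve as single-bead capture only if its feed remains near 1 µm.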